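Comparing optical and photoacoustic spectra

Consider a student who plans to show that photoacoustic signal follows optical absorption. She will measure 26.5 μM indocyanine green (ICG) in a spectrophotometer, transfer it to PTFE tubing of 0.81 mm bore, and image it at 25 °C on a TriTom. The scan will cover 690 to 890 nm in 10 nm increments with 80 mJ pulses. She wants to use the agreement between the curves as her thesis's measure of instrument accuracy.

These two curves disagree even when the instrument is accurate. In a cuvette, ICG has bands near 720 and 780 nm. In this tubing, its photoacoustic spectrum is displaced some 20 nm toward longer wavelengths, the bands are more nearly level, and the relative amplitude departs from what absorbance predicts. In cross-section the dye appears as a ring. Copper and nickel sulfate give more uniform discs and provide a sound basis for the accuracy test.

Prepare four matching tubes containing water, ICG, nickel sulfate and 99.2 mM copper sulfate. Match the absorbing solutions to a peak optical density of 1 per centimeter and measure their cuvette spectra, A(λ). Image the tubes in one scan, and examine a slice through each before averaging, since a mean conceals a ring. Then segment the tubes, subtract the background and take each mean signal, S(λ). Normalize with

P(λ) = S(λ) × A_copper(λ) / S_copper(λ).

Now plot P against A for nickel and for ICG. Nickel is the essential comparison, because the formula guarantees a match for copper. When nickel follows its cuvette spectrum, an ICG mismatch in the same scan cannot be put down to a general error in wavelength or pulse energy. Make the dye comparison whatever the slice looks like, as a filled disc does not validate a spectrum.

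Where a ring and shift appear, rinse the tube with water and image it again to look for dye left behind. Adsorption to PTFE is the likely source of the ring. The origin of the spectral change is unsettled: it fits aggregation at the wall, but intense pulses acting on the dye could also be responsible. A different tube material is the first remedy to attempt, followed by fresh dye with weaker pulses, although neither is assured. Subtracting 20 nm is not a valid correction.

With nickel in agreement and ICG out of agreement, the student should report accuracy from nickel, retain the existing calibration and exclude the tube curve as a description of free ICG.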